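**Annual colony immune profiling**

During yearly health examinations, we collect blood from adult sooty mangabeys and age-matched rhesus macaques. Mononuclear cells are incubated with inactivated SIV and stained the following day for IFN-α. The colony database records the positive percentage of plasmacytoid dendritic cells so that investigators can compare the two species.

1. Take each tube to the bench without waiting for the remaining examinations. Mangabey cells may lose much of their responsiveness within hours. The evidence is slight, so check by holding back half of one sample.
2. Set a 2-hour timer when the virus goes in, and add brefeldin A to 10 µg/mL when it rings. Both species are already responding strongly.
3. Never postpone that addition until evening. Mangabey production winds down first, and interferon that has escaped cannot be stained, so responsive animals could be recorded as unresponsive.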